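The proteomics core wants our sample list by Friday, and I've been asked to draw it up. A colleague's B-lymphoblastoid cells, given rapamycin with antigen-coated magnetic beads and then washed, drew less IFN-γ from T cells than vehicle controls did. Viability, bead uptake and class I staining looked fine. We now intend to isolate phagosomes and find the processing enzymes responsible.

I can't justify that expense yet. Lower IFN-γ is what I'd plan for with rapamycin, autophagy notwithstanding. Suppression can survive washing, escape those three checks and affect peptide that needs no processing. This isn't widely established, so I'll test it here first.

I'll match beads and minimal peptide at subsaturating responses, run each with drug and vehicle, and compare their log drug/vehicle ratios, paired across independent experiments. If beads lose reliably more, and uptake doesn't explain the gap, I'll book the core. If they fall together, these data give us no processing defect to chase.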